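A platelet researcher would naturally assume that any clot growth prevented by GsMTx-4, a blocker of force-sensitive channels, depends on those channels. But the peptide also inhibits P2X1, an ATP receptor that helps clots grow. The fairer test disables P2X1 in both groups, then asks what more GsMTx-4 removes.

In general, when two processes feed one measurement and an inhibitor touches both, its effect overstates the contribution of the advertised one.

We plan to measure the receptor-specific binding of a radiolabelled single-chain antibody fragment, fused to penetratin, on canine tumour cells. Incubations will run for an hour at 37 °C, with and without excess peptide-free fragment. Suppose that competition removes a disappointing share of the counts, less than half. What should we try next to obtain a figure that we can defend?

It is tempting to raise the competitor until its effect levels off, and claim that at least that much binding is specific. Yet a plateau doesn't identify what was displaced. Receptor binding corresponds to the force-sensitive channels, and general adhesion to the cell corresponds to P2X1. Peptide-free nanobody can reduce a penetratin conjugate's binding to nominally receptor-negative cells, probably because the nanobody shares in the adhesion. An antibody fragment might do likewise, in which case even the disappointing figure could be too high.

No selective drug switches off this second process, so reverse the platelet strategy and remove the intended target. Test a receptor knockout beside the original line, each with and without competitor, under identical conditions. Any drop on the knockout would confirm the suspicion, and should be deducted from the drop on the original cells. This correction is reasoned but unvalidated, so compare the two blocked values, which should agree. If more remains on the receptor-bearing cells, titrate the competitor on both lines and call the estimate approximate.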